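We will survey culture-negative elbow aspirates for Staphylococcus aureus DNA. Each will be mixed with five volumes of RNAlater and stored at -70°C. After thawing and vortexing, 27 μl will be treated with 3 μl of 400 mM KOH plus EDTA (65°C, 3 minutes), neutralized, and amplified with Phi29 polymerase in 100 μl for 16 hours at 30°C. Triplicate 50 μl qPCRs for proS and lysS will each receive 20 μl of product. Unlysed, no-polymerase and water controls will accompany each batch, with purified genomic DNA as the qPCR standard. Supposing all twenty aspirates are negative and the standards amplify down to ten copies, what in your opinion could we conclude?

The standards show that the qPCR works on clean DNA, but the aspirates will reach it with their preservative still present. RNAlater is a buffered, nearly saturated ammonium sulfate solution, and no step removes it. Each 27 μl sample contains about 22.5 μl of it.

Taking the stock as roughly 4 M, that is about 90 μmol of ammonium sulfate against 1.2 μmol of KOH. The ammonium will consume the hydroxide, so the mixture will never become alkaline enough for lysis or DNA denaturation. The Phi29 reaction will then contain roughly 0.9 M ammonium sulfate and the qPCR roughly 0.35 M, whereas polymerase buffers normally use around 10 to 20 mM. Both enzymes should be essentially inactive.

None of the controls would expose this failure. The unlysed, no-polymerase and water controls are all expected to be negative, and the standards never meet the salt.

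The DNA should instead be purified from the whole stored mixture, including any precipitate, using enzymatic or mechanical lysis suitable for staphylococci. Negative aspirate spiked with a known small number of S. aureus cells should go through the same storage and processing, and each qPCR should include an internal amplification control.

As designed, twenty negatives would tell us nothing about whether the aspirates contain S. aureus DNA, because heavily infected samples would be expected to test negative too.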